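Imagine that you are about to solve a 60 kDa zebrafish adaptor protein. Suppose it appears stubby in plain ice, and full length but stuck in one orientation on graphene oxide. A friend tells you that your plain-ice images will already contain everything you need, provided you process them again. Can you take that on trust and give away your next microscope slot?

No, you have to look first. Your friend is right about kinesin-binding protein, where a truncated map masks a minority of complete molecules lying at the angles graphene oxide misses. Whether other proteins do this is unsettled.

So strip the abundant stubby classes from your full stack, raise the class number and run 2D classification again. Do you see complete molecules from new angles? Then merge them with your complete graphene oxide particles, and release the slot once directional resolution is good enough. Otherwise, use it to try 30–35° tilts, which weaken signal but can work at 60 kDa.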